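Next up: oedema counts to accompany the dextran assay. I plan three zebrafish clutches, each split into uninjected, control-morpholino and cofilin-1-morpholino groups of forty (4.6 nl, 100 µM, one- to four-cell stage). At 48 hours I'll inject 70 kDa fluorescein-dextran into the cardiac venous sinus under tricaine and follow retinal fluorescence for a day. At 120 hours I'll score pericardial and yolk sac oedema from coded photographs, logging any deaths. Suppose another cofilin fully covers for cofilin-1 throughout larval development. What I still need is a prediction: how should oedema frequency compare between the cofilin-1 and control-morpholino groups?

The fluid scored as oedema begins as water entering across the skin. It normally passes through the circulation and leaves by the pronephros, accumulating when the skin barrier, heart or kidney fails. If another cofilin fully substitutes, knockdown leaves all three working, so no extra water is retained through loss of cofilin-1.

The morpholino could disturb that route independently through sequence-specific toxicity, which a control oligo cannot match. However, 4.6 nl at 100 µM is 0.46 pmol, or roughly 4 ng, a moderate dose. An off-target excess is possible, but nothing given makes it the expected result.

At 48 hours, venous puncture could let fluid and dextran escape into the pericardial space, where retained dextran would hold water. Properly delivered dextran mostly stays in the circulation, with some taken up by scavenging cells. Both morpholino groups receive the same puncture, tracer and tricaine, and have three days to recover, so these should add only a shared background.

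Finally, swelling enters the count only if it persists and the larva survives to be photographed. Deaths could hide severe cases, but would distort the comparison appreciably only if several more occurred in one group, which the log will reveal.

Oedema frequency should therefore be about the same in the cofilin-1 and control-morpholino groups, probably low in both and perhaps slightly above that in embryos given no morpholino. A consistent excess across clutches would point to incomplete compensation or off-target toxicity, which rescue with morpholino-resistant cofilin-1 mRNA would help distinguish.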